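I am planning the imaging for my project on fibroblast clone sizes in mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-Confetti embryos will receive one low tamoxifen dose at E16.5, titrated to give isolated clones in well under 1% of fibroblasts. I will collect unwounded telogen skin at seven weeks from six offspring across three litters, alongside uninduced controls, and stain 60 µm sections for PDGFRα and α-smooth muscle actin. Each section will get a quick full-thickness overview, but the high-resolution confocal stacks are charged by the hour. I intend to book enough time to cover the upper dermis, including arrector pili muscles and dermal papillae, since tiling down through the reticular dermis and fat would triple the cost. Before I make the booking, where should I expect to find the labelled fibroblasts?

By E16.5, back skin fibroblasts have largely separated into upper and lower lineages, and Lrig1 marks the upper one. That lineage supplies the papillary dermis and arrector pili muscles, and contributes to the dermal papillae and sheaths of follicles still forming. The reticular dermis and fat come mainly from the lower lineage, so I expect most of your labelled fibroblasts to lie where you plan to image. The earliest follicles already have their condensates by then, so don't be surprised by many unlabelled papillae, especially at your dose.

What could move the label deeper by seven weeks? Tamoxifen lingers for a day or two, but that extends labelling into a period when the lineages are more distinct. The skin expands severalfold after birth, which should spread related cells apart and may blur the lower boundary, without moving whole clones into the fat. Wounding could rearrange them, and anagen would carry papillae deep into the fat, but you are collecting unwounded telogen skin, where the follicles are short and the papillae sit just beneath them.

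Sparse labelling also favours spending your hours on length of skin. A millimetre of a 60 µm section should contain several hundred upper dermal fibroblasts, so at a few labelled cells per thousand you might see only one or two per millimetre. On a fixed budget, tiling the full depth would cut the number of clones you capture to about a third, mostly to record unlabelled tissue. Your overviews already give you a way to notice a substantial deep population.

You will probably see labelled epithelial cells too, particularly around the junctional zone and sebaceous glands, because Lrig1 is expressed there. Their position and lack of PDGFRα will distinguish them, while smooth muscle actin will identify the arrector pili. Your uninduced controls cover recombination without tamoxifen.

I am fairly confident you will find the clones mainly in the papillary dermis and around the upper follicles, with some in arrector pili muscles and dermal papillae. Go ahead and make the booking as you planned.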